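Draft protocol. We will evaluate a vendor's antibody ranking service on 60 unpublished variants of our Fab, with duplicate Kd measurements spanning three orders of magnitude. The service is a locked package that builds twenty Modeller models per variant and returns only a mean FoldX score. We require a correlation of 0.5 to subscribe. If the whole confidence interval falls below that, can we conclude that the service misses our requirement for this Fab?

Comments. Only one processing route is sampled, so the interval says nothing about alternatives. In brain imaging, the network layer that best matches a region can be stable across people and still change under another comparison method. Here, Modeller's structures may well depress FoldX's performance, which would mislead anyone passing judgment on FoldX itself.

Your question, however, concerns the package as sold. Its builder cannot be changed, and any handicap will apply equally to the predictions you buy. The conclusion would be sound, so proceed as drafted.

1. Submit the variants as you would in routine use.
2. Correlate the returned scores with ΔG = RT ln Kd.
3. Bootstrap over variants, and decline the service if the interval lies below 0.5.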